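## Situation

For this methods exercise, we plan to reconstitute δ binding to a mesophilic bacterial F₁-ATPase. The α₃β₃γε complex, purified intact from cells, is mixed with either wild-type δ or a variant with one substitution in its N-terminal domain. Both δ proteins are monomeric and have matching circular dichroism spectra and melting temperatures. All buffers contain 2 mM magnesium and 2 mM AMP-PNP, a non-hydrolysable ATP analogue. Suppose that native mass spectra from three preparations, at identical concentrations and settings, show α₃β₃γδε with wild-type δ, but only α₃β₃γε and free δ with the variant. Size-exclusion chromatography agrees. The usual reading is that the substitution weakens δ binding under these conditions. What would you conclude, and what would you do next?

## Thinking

The usual reading depends on the missing complex reflecting a poorer interaction in solution, so it is worth asking how a variant that binds normally could give your result.

It could fall off during ionisation, since a substitution can change stability in the gas phase without changing affinity in water. However, size-exclusion chromatography shows the same difference in solution. A column also dilutes the sample and can separate a rapidly exchanging complex, but the wild type survives that treatment. To retain equal affinity, the variant would need both faster release and proportionately faster binding, which is a strained explanation for one substitution.

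The variant might instead be misfolded or unavailable. Its monomeric state, matching circular dichroism and unchanged melting temperature argue against that, and you can see the free protein in the spectra. A small local rearrangement remains possible, but that would be a mechanism for weaker binding.

Could the fault lie with the partner? If you were assembling F₁ from separate subunits, δ might affect assembly itself. Here the complex arrives intact and remains visible as α₃β₃γε with the variant. Magnesium and AMP-PNP are present throughout, so differences in turnover or nucleotide depletion are implausible. Clipped α subunits could prevent docking, but would also have prevented wild-type binding.

None of these alternatives holds up well. From general knowledge of this enzyme, the N-terminal domain of δ docks onto the N-terminal region of α at the top of F₁, so the straightforward explanation also makes structural sense.

I would conclude, with high confidence, that the substitution weakens δ binding to α₃β₃γε under these conditions. That statement does not require binding to be abolished or the residue to make a direct contact. Two different methods agree and the result repeats across three preparations, so you need no further control. Go ahead with the reconstitution as planned and, if the results are as you describe, write them up as a qualitative binding defect.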